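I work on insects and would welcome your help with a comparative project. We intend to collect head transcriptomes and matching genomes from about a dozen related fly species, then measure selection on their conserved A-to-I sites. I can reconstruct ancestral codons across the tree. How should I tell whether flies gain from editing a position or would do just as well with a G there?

My first try would be to count missing substitutions. I'd bet that editability pays at some squid and cuttlefish sites, but in flies that's only my suspicion. Don't drop edits that recover an old residue, since all they show is that G was once viable.

Cephalopod labs reach opposing results on whether recoding sites become G faster than synonymous edited ones. Run that comparison yourself, changing the fly sample and the ancestral editing rule one at a time.

For each branch, define ancestral sites using at least two edited species off it, including another descendant of its ancestor. Among sites edited below 5%, divide recoding by synonymous counts. Multiply by the synonymous count above 10%. That is your ceiling on strong recoding sites preferring A, provided weak sites prefer A and stronger unwanted editing is removed at least as well. The null makes the rest prefer G.

Multiply the first group by the nonsynonymous A-to-G background and the second by the synonymous background, then add. Use similarly conserved unedited adenosines in edited genes, nearer and farther than 200 bases separately. Simulate with sampling error to see whether your count is unusually low.

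Repeat across trees and thresholds. If the deficit comes and goes, report that and give no adaptive percentage.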